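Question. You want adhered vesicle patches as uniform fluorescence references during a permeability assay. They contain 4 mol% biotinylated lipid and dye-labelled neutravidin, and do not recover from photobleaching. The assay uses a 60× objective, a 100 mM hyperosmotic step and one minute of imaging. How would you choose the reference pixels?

Model answer. Stability has been judged without the disturbance that the assay applies. Mild conditions understate any response that needs a challenge. Lactococcal strains, for instance, can seem equally slow to self-digest in buffer at 30 °C yet differ at 37 °C. Here bleaching is the mild condition and the osmotic step the challenge, so a fixed outline could include emptied pixels and read too low.

Osmotic blisters stretch bonds and displace them unbroken, with a drive far exceeding diffusion. At this density, expect small, dark holes around a largely intact centre. Record lipid and linker separately from the start, exclude pixels beneath domes in every frame, and sample the centre. Verify its brightness too, since conserved bonds make it scale as initial area divided by remaining adhered area.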